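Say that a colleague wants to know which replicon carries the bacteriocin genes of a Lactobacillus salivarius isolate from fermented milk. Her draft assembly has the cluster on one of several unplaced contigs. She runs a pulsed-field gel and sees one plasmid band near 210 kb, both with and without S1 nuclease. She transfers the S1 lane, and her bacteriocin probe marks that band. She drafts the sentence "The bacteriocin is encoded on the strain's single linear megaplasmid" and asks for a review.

Her blot places the genes on something that runs near 210 kb after S1. That need not be the molecule visible in the untreated lane. In L. salivarius, a circle can remain in the well until S1 opens it, then run alongside a similarly sized plasmid that entered unaided. She could be assigning the cluster to the wrong replicon. "Linear" is also unsupported, since some circles band without treatment.

The most important revision is to follow the bacteriocin signal through both lanes and their wells. She should proceed as follows.

1. Identify candidate plasmids among the unplaced contigs, especially those with replication genes. Test suspected circles by outward PCR from the contig ends and sequence each junction. Keep candidates whose assembled lengths differ, as they may still overlap on the gel.

2. Prepare a probe unique to each replicon, and exclude cross-hybridization.

3. Run equally loaded untreated and S1-treated plugs beside lambda concatemers. Transfer everything from the wells down, and hybridize with each replicon probe and the bacteriocin probe.

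4. Compare the patterns. A replicon signal that leaves the well after S1 and lands on another plasmid's band means that there are two plasmids. If the bacteriocin signal makes that move too, the cluster goes with the circle from the well. If it marks the band in both lanes, it goes with a replicon that enters untreated, whose topology is still open. Check the assignment against the assembly.

5. Cut the carrier once, well away from any putative ends. Incubate a washed, buffer-equilibrated 2 × 2 mm plug slice overnight with 20 units of enzyme in 250 μl of buffer, then run and probe it. A circle yields one full-length fragment, while a linear plasmid yields two shorter ones, of which the probe may detect just one.

She can keep "single" if the assembly and blots both account for just one plasmid. For the present draft, she should write "The bacteriocin probe hybridizes to an approximately 210 kb band after S1 treatment, which contains at least one plasmid."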